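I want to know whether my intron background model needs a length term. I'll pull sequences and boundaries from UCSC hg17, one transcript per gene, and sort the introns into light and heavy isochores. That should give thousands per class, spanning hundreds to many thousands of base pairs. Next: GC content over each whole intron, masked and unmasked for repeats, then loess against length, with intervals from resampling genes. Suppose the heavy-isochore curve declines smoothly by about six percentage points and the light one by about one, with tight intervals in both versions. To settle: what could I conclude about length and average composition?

Your final number is a local mean of GC fractions, so the question is what could shift that mean between the genome and the curve. Short introns do give noisier fractions, with a standard deviation of roughly 3.5 points at 200 bases against 0.7 at 5,000. But that scatter goes in both directions, and loess averages it out. It could create a trend if you assigned classes by each intron's own GC, but with regional isochore assignments it cannot plausibly produce six points.

Taking whole introns also carries along the splice signals, which occupy a larger share of short ones. Roughly 40 such bases in a 300-base intron, differing from the interior by ten points, would shift the total by about 1.3 points. To explain six, they would have to differ by about 45 points, which is unrealistic. Ends could thus contribute to the heavy curve and explain much of the light one, although either way they are part of whole-intron composition.

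Masking then leaves repeats behind, disproportionately from long introns. If recognisable repeats drove the decline, it should largely vanish in the masked version, and yours persists in both.

You could therefore conclude that average intron GC depends on length within these classes, substantially in heavy isochores and only slightly in light ones. A model using just those two classes should get a smooth, class-specific length term, for example in log length, while the one-point light-class effect may be too small to matter in practice. This is an association, and length may partly stand in for finer regional GC variation, but that still makes it a useful predictor. If your model already handles splice sites or local GC separately, fit the term on trimmed introns with local GC included so that you don't count those contributions twice.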